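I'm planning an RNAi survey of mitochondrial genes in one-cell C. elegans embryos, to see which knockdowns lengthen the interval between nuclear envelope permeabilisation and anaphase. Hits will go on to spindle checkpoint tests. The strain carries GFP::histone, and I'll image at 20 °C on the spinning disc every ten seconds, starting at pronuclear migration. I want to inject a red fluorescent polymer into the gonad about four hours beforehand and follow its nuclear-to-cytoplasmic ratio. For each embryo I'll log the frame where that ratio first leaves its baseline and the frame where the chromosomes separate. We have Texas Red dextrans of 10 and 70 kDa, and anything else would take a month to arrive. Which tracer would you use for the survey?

Dextran injected into the gonad enters a shared cytoplasm and flows into developing oocytes. Both sizes should make that journey, and four hours is reasonable for loaded oocytes to be fertilised. Mitochondrial knockdowns may slow ovulation and reduce loading, but a ratio largely cancels differences in brightness. The eggshell is no obstacle, because the tracer is already inside when it forms.

Next, the oocyte nucleus breaks down and meiosis proceeds. Could dextran become trapped inside the new pronuclei? Their envelopes assemble closely around compact chromatin and then expand through selective import, so little large dextran should be enclosed.

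The sizes now behave differently. A 10 kDa dextran passes through intact nuclear pores and should be near equilibrium by pronuclear migration, leaving little change to detect. A 70 kDa dextran should remain largely excluded, giving dark pronuclei that fill when the barrier opens.

Might the larger polymer turn into something smaller while it waits? Dextran is fairly inert in cytoplasm, so substantial breakdown in four hours is unlikely. A little free dye or short polymer would raise the baseline without abolishing the later rise. Nor should much end up in vesicles, since you deliver it directly into cytoplasm.

As the envelope opens, a large tracer may enter slightly later than a smaller excluded molecule would. That still gives a consistent definition of permeabilisation, and scoring the first rise limits the influence of filling speed. Ten-second frames are adequate for substantial changes in an interval of a few minutes, while GFP::histone marks anaphase separately. A knockdown could make the envelope leak early and lengthen the interval without engaging the checkpoint, but your follow-up tests address that distinction.

Use the 70 kDa Texas Red dextran, and start without ordering anything else. In the first few control embryos, confirm that the pronuclei stay dark through migration and then fill sharply, and use those traces to fix one threshold for leaving baseline throughout the survey. I am very confident that it is the better of your two tracers, and expect it to serve well.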